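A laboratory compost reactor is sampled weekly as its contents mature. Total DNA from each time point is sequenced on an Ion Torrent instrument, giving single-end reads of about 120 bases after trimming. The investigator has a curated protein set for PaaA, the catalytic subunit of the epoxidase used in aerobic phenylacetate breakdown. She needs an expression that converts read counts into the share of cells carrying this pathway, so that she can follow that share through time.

Begin with how reads arise. A gene of length L, present once in every cell, yields about kL hits, where k reflects sequencing depth. Averaging hits ÷ length over several universal single-copy genes therefore estimates k.

If a fraction p of cells carries the pathway, with c copies of the gene per carrier, true hits number about kLcp. However, 120 bases encode only 40 amino acids, so reads from proteins with other functions can match even a correct reference. Calling these extra hits B gives

H = kLcp + B.

The apparent prevalence is then

H ÷ (kLc) = p + B ÷ (kLc).

One gene cannot separate these two terms. When p is small, background can dominate, flattening or reversing the time course. But required partners share p while having their own B, which leads to the procedure.

1. Take at least three required genes, such as paaA, paaB and paaC. Confirm in reference genomes that they co-occur and serve only this pathway, and obtain c.
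2. Search each separately and compute H ÷ (kLc). Within a sample, ratios should approach one, allowing for counting error and scatter among the single-copy genes.
3. True hits come from the same organisms, so tabulate best-hit lineages by gene and composting stage. Recalculate with lineages supported by every subunit.
4. Probe any excess with stricter identity cutoffs, a general protein database, coverage along the reference and neighboring genes in assemblies. Removing B should make the estimates converge.
5. A change in p moves every partner, so accept a trend only when all agree. Two genes can share a background.
6. If disagreement persists, report every value and provisionally prefer the lower, taxonomically plausible ones.

This derivation assumes that true reads are detected. Sparse references could instead depress the lowest gene, so false matching remains an inference for step 4 to test. Even an accurate p describes only genetic potential.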